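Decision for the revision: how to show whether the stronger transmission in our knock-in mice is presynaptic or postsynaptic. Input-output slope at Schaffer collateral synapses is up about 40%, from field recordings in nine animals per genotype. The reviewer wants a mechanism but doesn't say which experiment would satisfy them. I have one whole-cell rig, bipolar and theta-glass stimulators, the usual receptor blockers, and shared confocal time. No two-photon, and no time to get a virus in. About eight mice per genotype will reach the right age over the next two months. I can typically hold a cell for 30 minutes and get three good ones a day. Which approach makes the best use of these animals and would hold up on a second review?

I would measure paired-pulse ratio and AMPA/NMDA ratio in two CA1 cells per mouse, and strontium-evoked quantal events in the third. That gives about 16 and 8 cells per genotype and tests both loci in the affected pathway.

Use a caesium internal with QX-314, add 100 µM picrotoxin, and cut off CA3.

1. Record pairs at 50 and 100 ms intervals at -70 mV, averaging 20 sweeps before taking ratios. Less facilitation suggests higher release probability.
2. Move to +40 mV and measure NMDA current 50 ms after stimulation. A higher AMPA/NMDA ratio suggests a postsynaptic change. Both steps fit within 25 minutes.
3. In the third cell, replace calcium with 4 mM strontium and collect about 200 asynchronous events, 50 to 500 ms after stimulation. Larger events support postsynaptic strengthening.

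Work blind, reject cells whose series resistance changes over 20%, and nest cells within mice statistically.

Review after four mice per genotype. If facilitation is reduced or ambiguous, replace strontium with progressive MK-801 block of NMDA currents, where faster block independently supports higher release probability. If all three measures are unchanged, suspect more synapses and count spines by confocal, so fix spare slices now for DiI labelling.

Before using any mice, replot your field slopes against fibre volley amplitude to exclude greater axon recruitment.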